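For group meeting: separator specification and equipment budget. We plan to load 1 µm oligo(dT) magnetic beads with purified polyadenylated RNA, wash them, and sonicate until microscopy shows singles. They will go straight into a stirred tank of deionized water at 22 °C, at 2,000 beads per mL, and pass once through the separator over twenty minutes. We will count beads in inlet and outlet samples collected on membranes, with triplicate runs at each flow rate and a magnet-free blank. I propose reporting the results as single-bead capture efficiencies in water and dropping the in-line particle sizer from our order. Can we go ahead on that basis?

The beads start as singles, so can they pair up before capture? At 2,000 per mL, they sit roughly 0.8 mm apart. That is about 800 diameters. Brownian encounters would take many months per bead, and ordinary stirring should not close that gap in twenty minutes. Deionized water also strengthens the repulsion between negatively charged surfaces.

What happens to the RNA? Its pairing with oligo(dT) depends on salt, so much of it may come off in the tank. Sonication may also fragment it. Could the released RNA bridge beads? I doubt it, because it is extremely dilute and low salt discourages pairing again. Does losing it change capture? It leaves the magnetic content intact and should change drag very little. That loss would matter for RNA recovery, but the claim here concerns beads.

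Could the magnet build chains? Magnetized beads attract strongly only at short range, and these are far too sparse for much chaining in flight. They may gather on the collecting surface, but by then they are already caught. An in-line sizer would not see that anyway.

Where else could beads end up? They settle around a millimetre or less in twenty minutes, which stirring easily overcomes. Some may stick to tubing, and the magnet-free blank measures that loss. Losses in the tank occur before the inlet sample. Membrane losses should affect both counts similarly. Are there enough beads to count? A 50 mL sample holds about 100,000 at the inlet and still about 1,000 after 99% capture. The triplicates will show the scatter between runs.

I see no likely route to enough aggregates to distort the result, and I am confident in that given the dilution. Yes, go ahead. Report single-bead capture efficiencies in water and drop the sizer from the order.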